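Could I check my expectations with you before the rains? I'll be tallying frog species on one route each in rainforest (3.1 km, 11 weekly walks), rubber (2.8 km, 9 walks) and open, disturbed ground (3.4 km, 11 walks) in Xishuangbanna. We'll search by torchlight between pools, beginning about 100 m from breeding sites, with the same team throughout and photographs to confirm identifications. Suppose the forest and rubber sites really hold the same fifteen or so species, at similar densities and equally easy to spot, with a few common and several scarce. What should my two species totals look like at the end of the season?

Let's multiply out the effort first. In the forest we walk 3.1 km eleven times, about 34 km, and in the rubber we walk 2.8 km nine times, about 25 km. So we expect roughly 35% more frog encounters in the forest, mostly because of the extra walks. Could that produce a noticeably longer species list?

We will find the common species in both places, so only the scarce ones matter. Assuming roughly random encounters, a species we expect to meet once in the forest has a 63% chance of making that list and a 52% chance in the rubber. If we expect three encounters, the chances are 95% and 89%. The advantage peaks at about eleven percentage points per species, so six to eight scarce species give the forest roughly half a species to one species extra. Even with all fifteen scarce, the expected gap stays below two.

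Chance matters more, since each scarce species can turn up on one route and be missed on the other. That easily moves the difference by one or two in either direction.

We should therefore expect similar totals, both probably a little short of fifteen: roughly 12 to 14 each, with a slight tilt towards the forest. A tie or a narrow rubber lead would be unsurprising, and a forest lead of one or two would be no evidence of poorer habitat in the rubber. We can remove the tilt by comparing the same nine weeks over 2.8 km of each route.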